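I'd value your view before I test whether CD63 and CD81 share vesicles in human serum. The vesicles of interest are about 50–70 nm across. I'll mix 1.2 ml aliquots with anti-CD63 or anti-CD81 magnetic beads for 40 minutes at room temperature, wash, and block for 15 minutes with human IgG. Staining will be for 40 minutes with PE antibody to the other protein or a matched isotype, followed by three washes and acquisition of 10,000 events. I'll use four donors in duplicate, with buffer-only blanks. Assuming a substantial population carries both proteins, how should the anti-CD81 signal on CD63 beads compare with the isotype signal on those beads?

Let's draw a bead with a 60 nm vesicle attached. The capture antibodies hold the side facing the bead, so could they hide its CD81? An antibody is roughly 10–15 nm across and PE adds similar bulk, so some epitopes near the contact will be inaccessible. But the vesicle has roughly 11,000 square nanometres of surface, much of it facing the solution. To erase the signal, nearly all the CD81 on nearly all captured vesicles would have to be buried. Tetraspanin clustering may cost us some staining, but complete masking is unlikely, and each bead sums the signal from many vesicles.

Now we follow the other materials. Serum proteins will adsorb to the beads and could bind antibody nonspecifically. Human IgG reduces that and occupies Fc receptors without covering tetraspanins, while the matched isotype measures what remains. Occasional donors have antibodies that bridge mouse immunoglobulins, but these should generally raise the isotype signal too.

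What about handling? Room-temperature incubations and magnetic washes should leave vesicles intact and attached by multiple bonds. We just need detergent-free buffers, since membrane solubilization could strip off the partner protein. Unbound vesicles wash away before staining, so they won't soak up our PE antibody.

Given a substantial double-positive population, we should see anti-CD81 fluorescence on CD63 beads clearly above the isotype, as a shift in median PE intensity, with buffer-only beads near background. The reciprocal arrangement should also be positive, though not necessarily equally bright. Since our events are beads, the shift supports shared vesicles without giving the percentage that carry both proteins.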